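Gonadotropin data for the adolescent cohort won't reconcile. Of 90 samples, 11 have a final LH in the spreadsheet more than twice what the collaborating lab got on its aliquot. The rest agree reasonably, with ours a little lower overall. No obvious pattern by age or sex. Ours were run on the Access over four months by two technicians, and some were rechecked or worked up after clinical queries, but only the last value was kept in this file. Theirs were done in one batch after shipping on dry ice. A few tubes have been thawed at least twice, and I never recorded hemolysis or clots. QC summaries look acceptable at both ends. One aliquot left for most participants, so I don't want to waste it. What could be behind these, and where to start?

I suspect the 11 are values from rechecks or workups that replaced the originals. Before thawing anything, pull every result for all 90 from the analyzer or LIS, with dates, dilutions and pretreatments, and see whether the outliers are the worked-up samples.

These are the causes I'd consider, likeliest first:

1. A workup changed the value. Ask whether heterophile blocking tubes were used. On the Access they can falsely raise LH severalfold in some sera while barely changing most, so a treated value shouldn't stand as the final result. Dilution factors can also be applied twice. If the original agrees with the collaborator, restore it and document why.
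2. The records are mismatched. Check IDs and draw times, since a later or GnRH-stimulated sample could easily be twice as high. Disagreement in FSH too would support this.
3. The Access gave sporadic high readings from fibrin or poor washing. Look for date clusters and repeats that fell, then retest after spinning.
4. Those sera contain interfering antibodies. The untreated result will be reproducibly high and may dilute nonlinearly, so use another platform's value. Don't spend the last aliquot on a blocking tube, since a rise or no change wouldn't exclude interference.

Check absolute differences too, because twofold means little near the detection limit. Your slight overall low bias is probably calibration, and a couple of thaws or mild hemolysis rarely shift LH this much.

For any still unexplained, thaw once, mix, spin and run untreated in duplicate with a few concordant samples, reserving enough for a third method. Apply the same result-selection rule to all 90.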